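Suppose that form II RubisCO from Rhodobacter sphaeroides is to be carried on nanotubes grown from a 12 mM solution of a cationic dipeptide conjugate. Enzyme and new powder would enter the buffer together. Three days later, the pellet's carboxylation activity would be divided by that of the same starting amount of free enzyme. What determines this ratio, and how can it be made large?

Pellet activity comes from enzyme that is both captured and still working. The ratio is therefore R = C × A, where C is the fraction captured and A is its relative activity. Some such conjugates inhibit bacterial RubisCO while fresh and unassembled, making A low and variable. Since C cannot exceed one, better capture cannot rescue R. Isolated nanotubes, however, capture enzyme efficiently with little apparent inhibition. It follows that the early exposure is what must go. Assemble the peptide alone, pellet the tubes, replace the liquid, and then add RubisCO.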